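A biochemist would naturally assume that a mutation which stops two proteins pairing will also disarm a decoy copied from their contact surface. Yet when the mutated decoy is tied to its target, it can block it fully, probably because constant proximity makes up for a feeble grip.

Microbiologists can be caught out too. Bacteria deprived of an enzyme supplying a surface sugar still leak when exposed to colicin N, a protein that needs that sugar, possibly because a little remains. Both negative controls behave like positives.

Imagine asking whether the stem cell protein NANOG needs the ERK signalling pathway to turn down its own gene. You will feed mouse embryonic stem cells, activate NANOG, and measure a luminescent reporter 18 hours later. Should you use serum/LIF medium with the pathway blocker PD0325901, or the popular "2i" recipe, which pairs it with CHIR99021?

Again a handicap is standing in for removal, and what is left may suffice. Lingering ERK, like the decoy's lingering grip, would produce the effect while appearing to be excluded.

Take the first option. In 2i, CHIR can bring active ERK back from about eight hours after feeding, and self-repression continues. With PD alone, ERK stays quiet and self-repression stops. Grow the cells for two passages in 1 µM PD, then compare activated and unactivated cultures beside a drug-free pair. Results are mixed across laboratories, so track phosphorylated ERK in both recipes over all 18 hours.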